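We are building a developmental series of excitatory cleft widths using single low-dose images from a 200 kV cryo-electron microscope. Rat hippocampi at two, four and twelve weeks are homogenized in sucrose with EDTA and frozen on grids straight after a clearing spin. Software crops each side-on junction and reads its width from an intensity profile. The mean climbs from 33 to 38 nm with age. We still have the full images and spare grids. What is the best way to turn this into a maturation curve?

Go back to the uncropped images and find out what lies behind each postsynaptic density. When the membrane there is merely an open patch, the cleft can be around 40 nm, roughly 30% beyond the intact 31 nm, even with a convincing density. When it encloses a sealed compartment, expect about 32 nm. This is a property of the specimen, so it affects single images just as it does tomograms. If older tissue yields more open patches, your curve could rise without any maturation of the cleft.

1. Assign each junction to a sealed, open or uncertain group before viewing its width. Overlap in projection can hide a free edge, so collect tilt series from the spare grids to test your calls. If they prove unreliable, measure in tomograms.
2. Obtain both types from every homogenate, so that they share age, buffer and imaging conditions. The supernatant from 10 minutes at 800 g contains both.
3. Use one profile landmark. Distances between bilayer centers exceed the clear gap by about 4–5 nm.
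4. Plot each group separately against age, along with the open proportion f. Mixing alone predicts an overall mean near 32 + 8f nm.
5. Calculate open minus sealed for each homogenate and look for a reproducible offset.
6. Check the sealed group against intact synapses, ideally of matching age. Should both groups miss that reference, review your solutions, tissue source and profile settings.
7. Fit the maturation curve to intact synapses or to sealed junctions that pass this check. Save the open ones for work on receptors and postsynaptic organization.

Treat my numbers as a guide to direction more than exact size. The widening has little independent confirmation and may depend on the isolation protocol. Step 5 will tell you whether it occurs in your hands.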